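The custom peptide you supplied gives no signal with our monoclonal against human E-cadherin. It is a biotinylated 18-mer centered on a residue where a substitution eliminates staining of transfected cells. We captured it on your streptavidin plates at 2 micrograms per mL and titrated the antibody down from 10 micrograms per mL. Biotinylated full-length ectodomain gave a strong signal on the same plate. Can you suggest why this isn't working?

Most likely your antibody recognizes a conformational epitope that an 18-mer cannot reproduce. E-cadherin's domains are folded and calcium-stabilized, so your residue may belong to a surface assembled from distant parts of the sequence. The substitution could also disrupt folding or surface expression without being a contact. Your ectodomain control shows that the plate and detection work.

The quickest test is to run reduced, boiled ectodomain on a Western blot, with a native dot blot alongside. Binding only to native protein points to a conformational epitope, and further peptides are unlikely to help.

If denatured protein binds well, the peptide may lack part of the epitope or hold it too close to the streptavidin. Try overlapping peptides with a spacer and biotin at either end. Poor dissolution or capture is less likely, and you can check by seeing whether peptide preloading blocks capture of biotinylated HRP. Also try preincubating a subsaturating antibody concentration with 10 to 100 micromolar peptide, then testing on directly coated ectodomain. Inhibition would implicate presentation on the plate.

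For a conformational epitope, map with domain swaps and single substitutions at neighboring surface residues in your transfected cells. Keep 1 to 2 mM calcium in the buffers, and stain every mutant, including the original, with an antibody to another domain to confirm surface expression.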